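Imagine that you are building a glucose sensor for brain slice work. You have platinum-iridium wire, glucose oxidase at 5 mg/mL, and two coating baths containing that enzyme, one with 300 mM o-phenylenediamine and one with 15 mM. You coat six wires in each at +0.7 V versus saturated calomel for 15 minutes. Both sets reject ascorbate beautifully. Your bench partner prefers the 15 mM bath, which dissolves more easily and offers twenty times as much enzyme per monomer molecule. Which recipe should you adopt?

A film can seal perfectly well while holding almost no working enzyme. This polymer grows until it has insulated the wire, and it manages that even in dilute solution. Your ascorbate readings therefore cannot settle the question.

Nor can your partner's ratio. Active loading can depend strongly on the monomer concentration itself, and a dilution this large may lower sensitivity by tens of times. The same ascorbate leak then matters tens of times more. Perhaps precipitating polymer carries enzyme with it, although that is unproven.

So start at 300 mM. If you want to save something, cut the enzyme to 1 mg/mL, which should cost little or no signal. Then try distilled water with no added salt. It takes minutes to seal instead of seconds, but it can improve selectivity. Potassium chloride may halve your signal.

Now, how do you judge the wires? First, take several from each recipe toward glucose saturation and fit the current density to J = Jmax/(1 + KM/[glucose]). Jmax over KM is roughly your sensitivity. A small Jmax suggests little active enzyme, while a large KM suggests that glucose has trouble reaching it.

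Second, divide the glucose slope by that same wire's peroxide slope. Around 2% is healthy. If peroxide reads normally and the ratio is tiny, suspect the enzyme.

Third, divide the coated current by the bare current in 1 mM ascorbate, looking for 0.1–0.3%. Repeat at lower concentrations, where the ranking may reverse.

Finally, pick the recipe with the smallest ascorbate current relative to glucose current, at 1 mM each or at the levels in your slices. A quickly decaying deposition current tells you nothing useful about blocking.

Laboratories do not all agree on the monomer trend, and it may reverse in flow systems. Check it yourselves, diluting stepwise with 300 mM controls, because the lowest adequate concentration has not been established.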